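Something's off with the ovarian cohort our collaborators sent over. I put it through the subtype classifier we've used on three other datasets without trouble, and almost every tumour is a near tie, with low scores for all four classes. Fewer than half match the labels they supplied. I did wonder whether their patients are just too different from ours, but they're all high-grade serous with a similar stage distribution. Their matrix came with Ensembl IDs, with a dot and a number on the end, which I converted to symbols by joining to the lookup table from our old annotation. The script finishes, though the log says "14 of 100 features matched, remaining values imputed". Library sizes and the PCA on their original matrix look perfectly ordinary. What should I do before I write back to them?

Fix the gene mapping first. With 86 of 100 features imputed, every tumour looks much the same to the classifier, which explains the ties and makes the current calls meaningless.

The likeliest culprit is the dot and number, which is the Ensembl version suffix. It changes between releases, so an exact join fails if your table has older versions or none. Strip it from both sides, using `sub("\\..*$", "", ids)` in R, and redo the join from the original matrix. Resolve duplicate symbols, for example by summing raw counts before normalising. You should recover all or nearly all 100 features.

If some are still missing, suspect renamed symbols or gaps in your old lookup. Map the classifier's genes directly to Ensembl IDs, checking previous HGNC symbols, and search for those. Any still absent may have been filtered out by your collaborators.

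Then rerun, adding a check that stops the script below about 95% matched. If scores remain low, confirm that the units, log transformation and centring match what the classifier expects. If scores recover but labels still disagree, check sample order and how they assigned theirs, since ovarian classifiers often differ on intermediate tumours.

When you write back, send the corrected comparison and ask for their annotation release, subtyping method and, if needed, unfiltered counts.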